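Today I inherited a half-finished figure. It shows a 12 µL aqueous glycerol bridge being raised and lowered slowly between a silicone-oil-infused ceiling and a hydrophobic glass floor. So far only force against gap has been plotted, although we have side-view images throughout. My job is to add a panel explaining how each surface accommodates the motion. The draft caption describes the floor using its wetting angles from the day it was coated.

Those angles may no longer apply. Oil can creep down the bridge and, without lubricating the floor, gather into a ridge that pins its contact line. I should plot angle and radius against gap for each end separately. I expect the ceiling to do nearly all the sliding, while the floor keeps its radius and sweeps roughly twice its dry angle range, without plateaus. Since this may not hold for every coating, I will cycle a sessile drop's volume on the glass before and after oil reaches it. Widening would support ridge pinning.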